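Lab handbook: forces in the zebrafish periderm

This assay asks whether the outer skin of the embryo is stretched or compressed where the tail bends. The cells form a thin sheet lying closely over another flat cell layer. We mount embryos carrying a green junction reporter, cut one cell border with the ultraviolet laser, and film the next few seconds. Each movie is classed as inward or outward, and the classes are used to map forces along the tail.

1. Add a red nuclear label, because junction reporters hide the fact that nuclei can lie beneath borders.
2. Take a stack just before firing. Avoid nuclei in both layers by the damage radius from pilot cuts, because nuclear hits may produce outward movement that imitates tension.
3. Reimage and score hits blind to direction, so expectation cannot bias you. Report hits separately.
4. Compare deliberate cuts over and away from nuclei, because the association is known only from fly amnioserosa.
5. Map a site as tensed only if it opens with nuclei spared, or the map may show the wrong sign.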